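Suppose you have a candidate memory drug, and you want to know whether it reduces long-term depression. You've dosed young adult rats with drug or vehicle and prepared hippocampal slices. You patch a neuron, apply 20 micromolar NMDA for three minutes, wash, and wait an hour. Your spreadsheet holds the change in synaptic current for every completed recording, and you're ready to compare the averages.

A quick comparison could mistake a difference in survival for a difference in plasticity. Look at that word "completed." After a simple wash, some neurons can stay depolarized permanently, and they never reach your spreadsheet. Why? Probably because NMDA leaves tissue slowly, and a depolarized membrane relieves the magnesium block, so current keeps flowing.

You fix this at the rig. When the three minutes are up, deliver 100 micromolar APV immediately from a primed line. Leave that antagonist on for five minutes, and then go back to your artificial cerebrospinal fluid. Make that fluid with 1.3 millimolar magnesium and 1 millimolar ascorbate for the whole experiment.

Doesn't APV prevent depression? It does if it's there during induction. Given afterward, it cuts off the lingering stimulus and lets depression develop. So match your tubing delays, and give control slices the APV alone.

Now, this recipe comes from mice, and how many cells it saves wasn't measured. In your rats, count the neurons that don't come back in each treatment group.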